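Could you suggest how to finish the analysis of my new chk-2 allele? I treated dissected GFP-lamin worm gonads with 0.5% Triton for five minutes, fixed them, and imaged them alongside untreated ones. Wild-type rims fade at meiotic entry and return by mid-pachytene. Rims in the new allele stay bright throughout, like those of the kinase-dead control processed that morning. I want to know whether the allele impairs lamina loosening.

Your extraction images can answer this. I would worry if the allele had extracted like wild type, since leftover phosphorylation can conceal a defect that shows up in the rim-to-interior ratio of untreated nuclei. Yours resists detergent like the kinase-dead control, so the assay has already caught the defect.

Carry on with the usual quantification. In every gonad, divide early meiotic rim intensity by mitotic rim intensity and multiply by 100. Compare those per-gonad values across the three genotypes, using untreated samples as the baseline. If the numbers confirm the retention you see, report impaired loosening.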